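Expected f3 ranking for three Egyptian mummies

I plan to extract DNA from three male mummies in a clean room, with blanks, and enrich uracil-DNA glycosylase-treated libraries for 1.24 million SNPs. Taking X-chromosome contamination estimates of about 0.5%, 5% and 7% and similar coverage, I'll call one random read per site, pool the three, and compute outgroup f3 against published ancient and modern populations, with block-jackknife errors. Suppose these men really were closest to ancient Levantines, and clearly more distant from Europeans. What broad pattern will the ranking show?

Outgroup f3 measures shared drift, so the obvious expectation is that ancient Levantines will give the highest values, with closely related Near Eastern populations nearby and Europeans lower. More distant Asian populations should fall further down, with most sub-Saharan African populations near the bottom.

What could undo this is the modern DNA in two of the men, particularly if it came from European handlers. With similar coverage, the three contribute about equally, so contamination in the pool is roughly (0.5 + 5 + 7)/3, or 4%. Because f3 is linear in allele frequencies, each observed value will be about 96% of the mummies' true value plus 4% of the contaminant's value against the same population.

Take the unfavourable case in which all the contamination is European. The Levantine lead keeps 96% of its size and loses a further 4% of whatever preference the contaminant has for Europeans over Levantines. To erase the lead, that preference would have to be about 24 times the mummies' own preference for Levantines. That is implausible when the true gap is clear. If the two preferences are similar in size, the gap shrinks by only about 8%. Nearly tied populations could swap places, but their order would already be uncertain given the jackknife errors.

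The expected ranking therefore holds, with ancient Levantines at or near the top, alongside their closest relatives, and Europeans clearly below them.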